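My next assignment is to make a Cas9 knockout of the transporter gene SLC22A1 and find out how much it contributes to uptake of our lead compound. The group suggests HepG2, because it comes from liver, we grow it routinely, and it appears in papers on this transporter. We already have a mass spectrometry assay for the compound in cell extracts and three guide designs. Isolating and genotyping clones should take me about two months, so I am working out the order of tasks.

Confirming that HepG2 expresses the transporter comes first. Cas9 can cut silent genes too, so perfect genotyping could leave me with clones that have lost nothing. I'll take vehicle or untreated controls from several RNA-seq studies on other topics, divide SLC22A1 by each protein-coding total, and multiply by a million. Values consistently under about one, with the housekeeping gene TBP readily detected, would outweigh a functional paper and send me to another line. That cutoff is only a guide, so I'll also require convincing RNA and protein in my own stock before editing.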